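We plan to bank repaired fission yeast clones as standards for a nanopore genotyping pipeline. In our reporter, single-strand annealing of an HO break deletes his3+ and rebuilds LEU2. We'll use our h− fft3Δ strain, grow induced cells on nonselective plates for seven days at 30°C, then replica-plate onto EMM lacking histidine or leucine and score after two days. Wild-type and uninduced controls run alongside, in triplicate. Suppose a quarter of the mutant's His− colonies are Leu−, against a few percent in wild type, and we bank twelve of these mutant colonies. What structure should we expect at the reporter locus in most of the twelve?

It is tempting to label these clones as aberrant deletions. Fft3 belongs to a family of remodellers that assist resection, annealing needs extensive resection, and a His− Leu− colony looks like one that lost his3+ without rebuilding LEU2. Our plates only report growth, though, and a correctly rebuilt gene that is poorly expressed would score identically.

Could misrepair supply so many? A small end-joining scar would leave cells His+ unless the cut lies within sequence that his3+ needs, while very large losses would often kill a haploid. Intermediate deletions remain possible, but moving from a few percent to a quarter requires roughly a tenfold shift in their odds against annealing. Slower resection could simply delay annealing, and seven days allows late survivors to appear. Point mutations in the rebuilt LEU2 should be far too rare.

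Poor recovery of week-old mutant colonies on EMM would also read as a double negative. The uninduced mutant should expose that by failing on plates without histidine, and any repaired clones misclassified this way would mostly carry the ordinary product anyway.

What those controls cannot test is expression after repair, because uninduced cells have no complete LEU2. Fft3 also governs nucleosome turnover and keeps silent chromatin out of active regions. A long resected tract must have its chromatin reassembled, and without Fft3 it could return in a heritably repressed state. Budding yeast LEU2 has limited strength to spare as a single copy in fission yeast, so even partial repression could look negative at two days. We have not established that this locus is prone to silencing, which keeps real deletions in contention.

On balance, we expect most of the twelve to carry the normal annealing product, with his3+ deleted and LEU2 intact but underexpressed, though our confidence is only somewhat better than even. Before any becomes a standard, we'll amplify across its reporter and Sanger-sequence the product, so its assigned structure is independent of both growth and the nanopore pipeline.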